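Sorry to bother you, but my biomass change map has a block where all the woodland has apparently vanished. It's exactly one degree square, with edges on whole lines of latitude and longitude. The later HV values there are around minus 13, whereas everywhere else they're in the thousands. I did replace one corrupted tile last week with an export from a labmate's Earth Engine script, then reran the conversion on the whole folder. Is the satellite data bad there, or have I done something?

The satellite data are very likely fine. Your replacement tile is already in decibels, where minus 13 is normal for woodland HV, while the others hold raw digital numbers. Converting it again gives about minus 61 dB, which reads as no biomass.

- Convert that tile back using DN = 10^((dB + 83)/20), or re-export the raw HV band. Minus 13 should become about 3,160.
- Check that your labmate's script used the same year and mosaic version, with no smoothing, and that the pixel grid and no-data value match.
- Rerun into a fresh folder and confirm that the square has gone.

A check that stops the script whenever an input tile has a negative median will catch this next time.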